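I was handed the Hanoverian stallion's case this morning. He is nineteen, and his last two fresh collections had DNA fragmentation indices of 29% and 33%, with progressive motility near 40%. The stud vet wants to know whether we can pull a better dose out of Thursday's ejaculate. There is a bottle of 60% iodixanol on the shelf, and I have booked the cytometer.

What would actually leave his damaged sperm behind? A 40% layer won't, because it holds up dead and fragmented cells along with healthy ones. I need about 1.163 g/ml, meaning 30%, where the two move in opposite directions.

I'll therefore mix extended semen half and half with stock, place it over 40% and cover it with 20%, using 2 ml of each. After 20 minutes at 1,000 × g, I'll aspirate only the 20%/30% band and retest its fragmentation. I may keep just a fifth, so the vet should consider low-dose deep intrauterine insemination.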